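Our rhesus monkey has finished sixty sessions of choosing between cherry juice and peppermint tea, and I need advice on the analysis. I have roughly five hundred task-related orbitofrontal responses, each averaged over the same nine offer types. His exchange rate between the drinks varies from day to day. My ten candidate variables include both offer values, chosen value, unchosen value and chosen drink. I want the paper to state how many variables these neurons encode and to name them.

Responses encoding one variable gather around one direction once centred and scaled to unit length, and the cosine between two such directions equals the variables' correlation. Your correlated values will therefore have neighbouring clusters, which changing exchange rates probably blur together. The best-scoring match may show only about two variables where regression supports about four. That expectation rests on little evidence, so check it by simulating your own correlations, noise and drift.

Pool sessions with similar exchange rates, normalise responses and candidates, and add mirrored responses. Verify that nearest-neighbour angles are smaller than in random data. Run spherical k-means across cluster counts to get U, deciding beforehand whether two-cluster solutions qualify. For each candidate subset, get V by assigning responses to the nearest signed variable. Calculate adjusted mutual information, (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), from mutual information, its chance expectation and the entropies. Average by pool size and jackknife.

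Above all, obtain the count independently, adding regression variables while each explains another 5% of responses or more. Name the best subset of that size, and present the overall peak as conservative.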